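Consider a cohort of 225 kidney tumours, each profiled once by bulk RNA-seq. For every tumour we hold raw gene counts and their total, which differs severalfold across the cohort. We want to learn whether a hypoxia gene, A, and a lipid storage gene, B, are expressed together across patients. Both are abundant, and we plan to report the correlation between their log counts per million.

Let L be the log total of filtered raw counts. Extraction, preparation and sequencing need not affect all transcripts equally, so write each log count as y = a + bL + e, where b is gene-specific and e holds biology and noise unrelated to L.

Scaling subtracts L, leaving z = a + (b−1)L + e, apart from a constant. Therefore,

Cov(zA, zB) = Cov(eA, eB) + (bA−1)(bB−1)Var(L).

We want only the first term. The second can manufacture a strong correlation or cancel one, and for many genes b is not 1. Neither abundance, a single plate nor a clean PCA guarantees otherwise.

Since b ≠ 1 makes z follow L, the test is each gene's Spearman correlation between z and L. Without dependence, about 95% lie within ±2/√225, or ±0.13, and scaling suffices.

If dependence appears, regress each gene on L and correlate the residuals, which estimate e. For Pearson coefficients, this equals (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)]. Given homogeneous subtypes, RUV-III with pseudo-replicates also corrects gene-wise, though its superiority is unproven. Either can remove biology that is related to L.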